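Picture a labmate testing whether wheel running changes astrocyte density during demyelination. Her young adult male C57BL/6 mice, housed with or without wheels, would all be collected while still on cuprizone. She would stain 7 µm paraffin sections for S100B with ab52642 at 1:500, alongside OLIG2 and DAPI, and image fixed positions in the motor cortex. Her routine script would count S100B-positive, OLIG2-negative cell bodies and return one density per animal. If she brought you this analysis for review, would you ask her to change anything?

Her approach is sound. The first thing to review in any astrocyte count is whether the marker covers the cells in the exact region and condition being studied. Easy segmentation matters only after that.

S100B falls short in the lateral corpus callosum. In thin paraffin sections from young adult mice, it can miss a third or more of GFAP-positive cells there, both without treatment and during cuprizone demyelination. Had her fields been in that white matter, she would need GFAP to detect the missed cells, and would have to report them as GFAP-positive cells because GFAP's own coverage there is not established.

Her fields, however, are in the cortex of cuprizone-treated mice. With her antibody, dilution and preparation, S100B detects nearly all GFAP-positive cells in that tissue. The lateral callosal gap therefore gives her no reason to change markers or adjust her numbers.

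She can carry out the analysis in the ordinary way.

1. She should keep the cortical positions and depths the same in every mouse, and outline the sampled area before counting.
2. She should stain runners and nonrunners together, image them with identical settings, and conceal the housing group during analysis.
3. She should segment S100B-positive cell bodies that contain a DAPI-stained nucleus, looking over a few overlays to confirm that the script separates touching cells.
4. She should check for labeled oligodendrocytes, since S100B marks them in demyelinated as well as healthy tissue. A broad oligodendroglial co-stain is the first remedy to try, and her OLIG2 exclusion already provides it.
5. She should divide the remaining count by the sampled area and compare the groups with each mouse as one observation.

I would approve the analysis as it stands. She should go ahead with S100B and state her conclusion for the motor cortex during cuprizone treatment.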